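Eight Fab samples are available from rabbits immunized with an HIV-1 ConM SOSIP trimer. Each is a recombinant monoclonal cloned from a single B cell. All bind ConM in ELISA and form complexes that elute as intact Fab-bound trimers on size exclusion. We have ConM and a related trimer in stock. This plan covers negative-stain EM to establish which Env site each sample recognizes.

Each sample will be mapped on ConM alone. A second, heterologous trimer matters when polyclonal serum Fabs are used to list an animal's responses. In those mixtures, the matched trimer can miss antibodies, particularly at conserved gp41 sites, possibly because dominant binders obscure them or break the trimer apart. Here each sample contains one antibody that is already known to bind intact ConM. There is no second specificity to uncover, so the related trimer is unnecessary.

We will incubate each Fab in molar excess with ConM, purify the complex by size exclusion, stain it and collect images. After 2D classification and 3D reconstruction, we will dock a trimer model and assign the epitope from the position of the Fab density. We will also record the approach angle and the number of Fabs per trimer. Ambiguous assignments will be checked by competition with antibodies of known specificity or by binding to epitope mutants.

The report will assign one site to each antibody. Its conclusions will apply to these eight clones and will not describe the donor rabbits' full serum repertoires.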